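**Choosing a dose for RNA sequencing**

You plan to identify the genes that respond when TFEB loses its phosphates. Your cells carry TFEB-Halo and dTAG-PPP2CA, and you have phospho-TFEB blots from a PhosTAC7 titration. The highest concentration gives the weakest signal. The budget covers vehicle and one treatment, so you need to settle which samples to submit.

A phospho-specific band reflects both how much protein is present and what fraction is phosphorylated. PhosTAC7 and similar chloroalkanes can lower the amount of TFEB-Halo with no detectable phosphate removal. Choosing the faintest lane could therefore buy you a transcriptome of TFEB depletion.

1. Hold the submission. Titrate in cells with equal expression of active phosphatase, H118Q phosphatase, or the dTAG tag only.
2. Plot total TFEB over loading control, including the entire smear, and separately plot phospho-TFEB over total TFEB.
3. Look for a dose that preserves abundance while lowering the second ratio or speeding migration, with active enzyme only. Loss shared by every line is compound-driven.
4. If you find only loss, rebuild with bromoTAG and dTAG. Their non-covalent bridge, BDPIC, lets the same enzyme act quickly on TFEB. Begin with 100 nM for two hours and validate again.
5. Before sequencing, check nuclear entry and several transcripts, ideally at endogenous expression. Even strongly nuclear TFEB may produce little gene induction.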